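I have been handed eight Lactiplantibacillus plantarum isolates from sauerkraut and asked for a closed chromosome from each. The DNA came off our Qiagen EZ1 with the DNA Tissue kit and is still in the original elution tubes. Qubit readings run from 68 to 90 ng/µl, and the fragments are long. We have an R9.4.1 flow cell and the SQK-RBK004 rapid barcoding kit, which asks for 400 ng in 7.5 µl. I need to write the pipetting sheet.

Reaching 400 ng would take 4.4 to 5.9 µl, but more than 2 µl of EZ1 eluate reportedly inhibits rapid library preparation, possibly through sodium azide. I will therefore put down 2 µl of extract and 5.5 µl of nuclease-free water for every isolate. That delivers 136 to 180 ng. Since about 125 ng can close a bacterial chromosome, I can accept the shortfall and skip cleanup. The limit is thinly supported, so I will use spare barcodes to check one extract at several volumes beside a bead-cleaned portion.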